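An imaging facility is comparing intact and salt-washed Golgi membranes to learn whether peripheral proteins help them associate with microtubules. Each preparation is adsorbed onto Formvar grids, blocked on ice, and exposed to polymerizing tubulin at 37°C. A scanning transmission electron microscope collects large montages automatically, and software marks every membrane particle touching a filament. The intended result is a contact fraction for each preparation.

A recorded contact arises either because a particle holds a microtubule or because the film holds one beside it. The software marks both.

Let p be the probability of real association and b the probability of a chance contact. If the two are independent, the observed fraction is

f = p + (1 − p)b.

Thus f approximates p only when b is small, and collecting more images cannot remove the excess. Because b grows with particle size and the amount of filament on the film, it need not cancel between preparations either.

Lowering b requires film that resists adhesion while microtubules are present, which means at 37°C. Blocking on ice does not ensure this, possibly because warming exposes fresh sites. Warm buffer would leave such sites vacant. It follows that blocking protein should be applied again at 37°C, ahead of the tubulin.

1. On ice, adsorb the membranes for 10–15 minutes.
2. Still on ice, apply 10% normal goat serum for 10 minutes and 5% bovine serum albumin for 3 minutes, each in 20 mM Tris-buffered saline, pH 7.5.
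3. Rinse with cold tubulin buffer (80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA).
4. **Apply 10% goat serum for 15 minutes at 37°C**, and rinse briefly. Both serum blocks need protease inhibitor cocktail at 1:100.
5. Float grids on cold tubulin rich in microtubule-associated proteins, at 2 mg/mL with 1 mM GTP and 5% glycerol. Incubate in a humid chamber at 37°C for about 5 minutes.
6. Fix with 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

Experimental support is mainly qualitative and limited to one system. Before scoring, compare filaments per random field on membrane-free grids left unblocked, blocked cold, or blocked cold and warm. The first verifies polymerization. Extend the warm block until the last is nearly empty.

Estimate the remaining b with identically blocked latex beads sized to match each preparation. Image tubulin alone to set the software's size cutoff, and membranes with GTP alone to detect damage. A fraction above b supports association, whether through capture or nucleation.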